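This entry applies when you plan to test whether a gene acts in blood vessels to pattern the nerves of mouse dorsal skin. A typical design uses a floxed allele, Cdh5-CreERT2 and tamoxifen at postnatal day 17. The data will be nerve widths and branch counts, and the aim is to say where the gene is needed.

The usual first move is to confirm deletion in vessels, but that overlooks recombination in the perineurial nerve sheath.

1. Assign nerve changes to "Cdh5-expressing cells", because the driver reaches both tissues.
2. Sort reporter-positive cells and test Pecam1-negative perineurial cells, plus any labeled Schwann and mural cells, for expression and loss of your gene, since any could be responsible.
3. If none both expresses and loses it, credit endothelium. Otherwise, reproduce the phenotype with an endothelial driver verified to spare those cells before making a vascular claim.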